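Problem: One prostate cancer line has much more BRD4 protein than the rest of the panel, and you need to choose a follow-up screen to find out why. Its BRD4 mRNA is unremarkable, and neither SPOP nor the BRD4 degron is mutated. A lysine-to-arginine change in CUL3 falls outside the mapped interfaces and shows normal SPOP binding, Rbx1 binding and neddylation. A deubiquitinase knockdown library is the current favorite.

Possible cause: This pattern can arise when a ligase assembles correctly but catches its substrate poorly. The cullin can influence how well the adaptor binds substrate, even through a conservative change at a remote position. None of your three assays measures that step, so CUL3 remains a suspect.

Action: Before ordering the library, knock down CUL3 and SPOP individually in this line and several wild-type lines, and confirm depletion. BRD4 should climb wherever the pathway operates.

Next, express empty vector, normal CUL3 or the variant in a common background, matching SPOP throughout and matching the two cullins. Check whether each cullin lowers BRD4. In parallel dishes, inhibit the proteasome briefly, since unequal BRD4 inputs can disguise weak binding. Immunoprecipitate SPOP and divide recovered BRD4 by recovered SPOP.

Decision: If only this line ignores depletion and the variant reduces binding, postpone the screen and test whether restoring wild-type CUL3 shortens the half-life of BRD4. If the ligase behaves normally throughout, screening is reasonable.

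Caution: This mechanism has little documentation, so treat it as a possibility to test.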